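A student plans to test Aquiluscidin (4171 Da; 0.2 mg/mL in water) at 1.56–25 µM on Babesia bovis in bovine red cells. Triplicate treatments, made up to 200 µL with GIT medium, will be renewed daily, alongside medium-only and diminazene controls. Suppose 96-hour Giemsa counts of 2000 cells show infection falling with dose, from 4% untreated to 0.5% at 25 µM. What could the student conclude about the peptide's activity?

The stock concentration determines how much water accompanies each dose. At 0.2 mg/mL and 4171 Da, the stock is about 48 µM, so 25 µM in 200 µL requires 104 µL. The top treatment is therefore 52% water, with 26% at 12.5 µM and about 3% at 1.56 µM.

At the top dose, osmolarity falls from roughly 300 to 145 mOsm/L, enough to swell bovine red cells severely and lyse a substantial fraction. Nutrients are also halved, and daily renewal repeats the stress. These changes could plausibly produce the whole fall in infection, and they increase in step with the peptide. Neither the medium-only nor the diminazene control accounts for them, while Giemsa counts score only surviving cells.

The student could conclude only that the peptide-plus-water treatment lowered parasitaemia. The fall from 4% to 0.5% cannot be assigned to Aquiluscidin or used for an IC50, because water alone would probably suppress growth strongly at the top dose. Inhibition at the lowest doses would be more suggestive. The experiment needs a stock of about 1 mM or higher, or peptide prepared directly in medium, with equal vehicle in every well, a vehicle-only control and a check of supernatants for haemolysis.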